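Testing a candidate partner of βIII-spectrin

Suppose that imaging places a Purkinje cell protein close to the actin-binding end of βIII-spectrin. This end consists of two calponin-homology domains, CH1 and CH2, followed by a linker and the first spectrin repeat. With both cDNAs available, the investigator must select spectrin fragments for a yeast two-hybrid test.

Include one fragment that begins within CH2. Cutting only between domains protects folding, but preserves the first CH2 helix, which in related β-spectrins can make a strong interaction barely detectable. Deleting CH1 alone does not remove this restraint. Align the protein with mouse βII-spectrin and copy two fragments: 185–411, lacking the helix, and 169–411, retaining it. Compare their growth across 0–200 mM 3-aminotriazole, since unchallenged weak and strong pairs can look alike. This comparison tests whether the effect extends to your proteins. Confirm specificity with bait point mutants, because partial domains may stick indiscriminately.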